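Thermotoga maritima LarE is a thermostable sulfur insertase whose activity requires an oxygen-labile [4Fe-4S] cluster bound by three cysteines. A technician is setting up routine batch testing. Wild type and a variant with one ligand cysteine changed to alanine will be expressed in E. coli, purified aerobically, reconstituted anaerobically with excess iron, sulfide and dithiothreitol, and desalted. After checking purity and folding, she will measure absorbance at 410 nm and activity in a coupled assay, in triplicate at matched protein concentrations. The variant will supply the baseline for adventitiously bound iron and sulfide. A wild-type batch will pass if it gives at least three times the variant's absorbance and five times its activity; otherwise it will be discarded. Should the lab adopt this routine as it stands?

Absorbance at 410 nm registers sulfur-to-iron charge transfer. It will count a functional cluster, a cluster bound in an inactive form and any iron sulfide that passes through desalting with the protein. For the variant to be my baseline, it must carry the adventitious material without carrying a cluster.

Aerobic purification will probably destroy the original clusters, but anaerobic reconstitution is there to replace them. Purity, folding and concentration are checked. Oxygen damage afterwards would lower wild-type activity, which is something a batch test ought to catch.

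Does removing one cysteine empty the site, though? Two ligands remain in a thermostable scaffold, and reconstitution supplies excess iron and sulfide along with dithiothreitol, whose thiolates can substitute for a missing ligand. The native cluster already manages with only three protein ligands. I therefore see a real risk that the variant assembles a cluster and keeps it through desalting. A normal folding result would not exclude that, as it would also fit a preserved pocket.

I can estimate how much would matter. A [4Fe-4S] cluster absorbs at roughly 15,000 per molar per centimetre, so a fully loaded, clean wild type passes only if the variant stays below about 5,000. One-third occupancy in the variant uses up that allowance. If both proteins also carry adventitious material contributing 4,000, about one iron's worth, the wild type reads 19,000 and variant occupancy of only about 16% makes it fail. Triplicates would simply reproduce that failure.

Would the activity criterion rescue the batch? A cluster in the variant might be inactive, giving an excellent activity ratio, but both criteria must be met, so the batch would still be discarded. If that cluster were partly active, the fivefold criterion could fail too. Conversely, five times a nearly zero activity could pass a poor batch. Nothing stated establishes how this variant behaves.

I would not adopt the routine as it stands, because it could repeatedly discard good enzyme. I would drop the variant as the baseline and pass batches on wild-type specific activity, corrected with a no-LarE blank taken through reconstitution and desalting. I would set the threshold from several initial wild-type preparations before discarding any.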